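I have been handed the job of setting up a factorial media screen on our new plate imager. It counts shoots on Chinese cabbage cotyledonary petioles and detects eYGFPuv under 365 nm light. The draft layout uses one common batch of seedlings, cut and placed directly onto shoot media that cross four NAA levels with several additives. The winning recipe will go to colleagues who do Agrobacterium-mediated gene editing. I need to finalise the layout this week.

This layout would find the best recipe for tissue that never meets bacteria. Infection can halve shoot production and pushes the NAA optimum upward, so I must inoculate the explants in the screen. I will fix cytokinin, start the NAA series at our usual level and work up, keeping some uninfected plates as a reference.

The common seedling batch is the other weakness, because it hides anything that must act before cutting. Tenoxicam is such an additive. At 50 µM in germination medium it can lift shoot numbers after infection by around 40%, whereas I should expect nothing from it in co-cultivation or shoot medium. I will therefore split the seed between tenoxicam and solvent at sowing, withdraw the drug at excision, and cross both groups with the NAA series. Other additives get tested separately at all three stages before I reject them.

The benefit is not widely confirmed, so I want three replicates of 50 explants per combination. At 25–30 days I will record total and fluorescent shoots per explant separately, leaving edits to genotyping.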